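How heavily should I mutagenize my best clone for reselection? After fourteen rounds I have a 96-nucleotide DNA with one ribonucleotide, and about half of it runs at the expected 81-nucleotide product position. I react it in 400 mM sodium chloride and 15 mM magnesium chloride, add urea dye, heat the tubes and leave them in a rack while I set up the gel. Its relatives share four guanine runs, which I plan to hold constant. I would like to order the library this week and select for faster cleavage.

Check that your clone really breaks before you order anything. Cut out the fast band, elute it and remove any elution salt. Heat it in urea buffer without added salt and rerun it immediately next to 96- and 81-nucleotide markers. If it goes back to 96, you have been measuring intact DNA.

The concern is your salty samples waiting in that rack. Sodium and magnesium let some guanine-rich strands form compact structures, probably quadruplexes, even in 7 M urea. A substantial share can refold within minutes, and most may do so within an hour. They can then run with the product, so reselection could simply give you better folders. Your guanine runs are a warning, although genuine catalysts can have them too.

Back up the rerun with two checks. Put different labels on opposite sides of the cleavage site. Cutting separates them and releases your 15-nucleotide piece, whereas folding keeps both in the fast band. Also replace the ribonucleotide with DNA and follow your old procedure, rack included. A band that persists cannot come from RNA cleavage. Leaving out magnesium will not settle it, because folding can need metal too.

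From now on, handle every assay and round this way:

1. Get the gel ready beforehand.
2. Stop the reaction with EDTA at 30 mM, which also helps protect the RNA linkage during heating.
3. Ethanol-precipitate and wash the pellet with 70% ethanol. EDTA alone leaves your sodium available.
4. Take up the pellet in 7 M urea plus EDTA, adding no salt.
5. Give it five minutes at 90 °C and load right away. Do not count on a warm gel to melt the folds.

The separate benefits of chelation and precipitation are not established, so keep both. If you try formamide instead, validate it with the same rerun.

If the clone cleaves, remeasure its activity this way and design your library from that. If it only folds, and its relatives do too, return to an early pool with the new workup.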